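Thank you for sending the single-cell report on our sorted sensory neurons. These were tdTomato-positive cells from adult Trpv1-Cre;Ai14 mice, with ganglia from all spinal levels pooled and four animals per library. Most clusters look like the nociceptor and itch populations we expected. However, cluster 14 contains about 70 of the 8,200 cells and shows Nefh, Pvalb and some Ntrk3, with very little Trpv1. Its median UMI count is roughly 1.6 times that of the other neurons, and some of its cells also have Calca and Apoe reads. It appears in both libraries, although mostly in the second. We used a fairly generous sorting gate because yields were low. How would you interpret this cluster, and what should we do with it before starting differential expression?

Cluster 14 most likely contains real proprioceptors, and their label may well be genuine. Some proprioceptors supplying back muscles express Trpv1 embryonically, so Trpv1-Cre marks them permanently despite little adult Trpv1. Pooling all levels includes thoracic ganglia, where back proprioceptors are common. Your generous gate could also have admitted unlabelled proprioceptors or related large mechanoreceptors, especially in the second library. Large neurons contain more RNA, so 1.6 times the UMIs doesn't establish doublets, and Apoe commonly comes from adherent satellite glia.

1. Separate lineage labelling from sorting carryover by comparing tdTomato/WPRE reads with other clusters and reviewing the second library's gates. Runx3, Etv1 and Whrn would support proprioceptor identity. Reporter levels matching the nociceptors favour true labelling and little reporter favours carryover, although dropout and low-level transcription from unrecombined Ai14 make reads imperfect evidence.
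2. Look for doublets by running scDblFinder on each library. Cells with full nociceptor and proprioceptor programmes should go. Scattered Calca reads are more likely ambient RNA, which SoupX can reduce.
3. Confirm labelling in tissue. Parvalbumin and Runx3 staining against native tdTomato in sections from two or three mice would settle it. Include T6 to T9 ganglia, since lumbar sections alone could miss the overlap.

For differential expression, annotate the cluster as putative proprioceptors, exclude it from nociceptor comparisons and report that decision. At under 1% of cells it should change little, which one rerun including it will confirm. Your replicates are the two pooled libraries, so cluster markers are reasonable, but comparisons between conditions will need more libraries and a pseudobulk analysis.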